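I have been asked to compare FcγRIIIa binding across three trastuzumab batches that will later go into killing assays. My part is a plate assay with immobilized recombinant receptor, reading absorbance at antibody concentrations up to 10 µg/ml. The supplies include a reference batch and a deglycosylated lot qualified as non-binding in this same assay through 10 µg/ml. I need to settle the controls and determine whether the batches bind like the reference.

Is the deglycosylated material a suitable negative here? The case that would worry me is a killing assay with primary human CD56+ cells and HER2-rich targets. There, a deglycosylated trastuzumab preparation can trigger lysis at high doses, and subtracting its signal understates the parent's activity. Many weak receptor contacts might be responsible, or a trace of glycosylated antibody might be. The cause is unresolved.

My measurement is FcγRIIIa binding, and this lot is already shown not to bind in this format at the concentrations I will use. That is the evidence a non-binding control needs, so the ordinary procedure applies.

1. I will coat and block the plates according to our existing protocol, keeping the receptor and detection reagents for which the control was qualified.
2. I will prepare matching dilutions of the reference, the three batches and the deglycosylated lot, ending at 10 µg/ml.
3. I will load replicate wells, with the reference and buffer blanks on every plate, so that plate differences do not look like batch differences.
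4. After incubation, washing and detection, I will subtract the blank and apply the usual acceptance criteria for the reference and the non-binding control.
5. I will fit the reference and batch curves, confirm that their shapes are comparable, and report each batch's binding relative to the reference. A flat control curve needs no EC50.

My report will describe the control as non-binding to FcγRIIIa over this range. That description does not extend to FcγRI, which it may still bind, or to its behavior with primary effectors. Neither question affects the comparison I was given, and I need no donor cells or replacement reagent to complete it.

I will run the plates with the supplied lot as my non-binding control.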